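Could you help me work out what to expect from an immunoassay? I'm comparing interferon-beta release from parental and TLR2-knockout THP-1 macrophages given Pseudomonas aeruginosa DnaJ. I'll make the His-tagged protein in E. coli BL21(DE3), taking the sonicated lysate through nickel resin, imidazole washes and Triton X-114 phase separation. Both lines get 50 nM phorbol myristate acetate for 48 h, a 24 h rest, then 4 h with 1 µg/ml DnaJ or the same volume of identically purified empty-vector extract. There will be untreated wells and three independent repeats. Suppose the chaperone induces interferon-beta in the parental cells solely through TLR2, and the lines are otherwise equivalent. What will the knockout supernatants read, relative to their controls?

The knockout supernatants given DnaJ should read about the same as the knockout empty-vector wells, and both should be at or near the untreated baseline, which may be below the assay's detection limit. The parental cells should show a clear rise with DnaJ over their own controls.

If TLR2 is the only route from DnaJ to interferon-beta, removing it removes the response. The lines are otherwise equivalent and receive the same phorbol ester treatment and rest, so any background from differentiation will be shared.

With a protein made in E. coli, it is natural to wonder about endotoxin. It induces interferon-beta through TLR4 and TRIF, a route the knockout retains, so enough carryover would give a signal in those cells. However, nickel purification and washing remove much of the bacterial material, and Triton X-114 separation typically removes roughly 99% or more of the remaining endotoxin. As a rough illustration, a residue of 0.1 to 1 endotoxin unit per microgram of protein would put about 10 to 100 pg/ml in your wells. That is well below the nanogram-per-millilitre doses normally used to obtain substantial interferon-beta secretion from these cells. Leftover bacterial nucleic acids are also poor stimuli at trace levels without something to deliver them into the cell.

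Your empty-vector extract covers general carryover, since it comes from the same host, goes through the same purification and is added at the same volume. To lift the knockout above that control, DnaJ would have to bring a stimulatory amount of bound contaminant through the detergent extraction, and nothing here suggests that it will.

Compare DnaJ with empty-vector extract within each line across the three repeats. Expect a positive difference in the parental cells and essentially none in the knockout.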